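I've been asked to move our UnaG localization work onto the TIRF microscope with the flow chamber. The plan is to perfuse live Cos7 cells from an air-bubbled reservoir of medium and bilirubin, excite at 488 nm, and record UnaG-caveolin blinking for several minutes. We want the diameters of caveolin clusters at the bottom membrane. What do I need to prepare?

The air-bubbled reservoir is what catches my eye. It keeps delivering oxygen, and photo-oxidation of bound bilirubin is chiefly what ends each UnaG flash. I don't need air for blinking, because fresh bilirubin restores fluorescence. With glucose oxidase, isolated UnaG stays lit around five times longer, and fixed-cell molecules shine brighter. I can't promise that factor in live cells.

So I'll stop bubbling and fill the reservoir with phenol-red-free, high-glucose DMEM, 75 mM HEPES at pH 8, 2% w/v glucose, 560 µg/mL glucose oxidase, 400 µg/mL catalase and 300–1000 nM bilirubin. If spots crowd, I'll try less bilirubin.

Will the cells cope? In this mixture Cos7 cells survive more than three hours after up to 15 minutes at 300 W/cm², an intensity that eventually immobilizes unprotected ones. My TIRF field could be stronger at the glass, so I'll follow movement, shape and viability after my actual exposure, with unlit chambers of each medium for comparison.

Unless those show that the cells tolerate it poorly, I'm perfusing the enzyme mixture.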